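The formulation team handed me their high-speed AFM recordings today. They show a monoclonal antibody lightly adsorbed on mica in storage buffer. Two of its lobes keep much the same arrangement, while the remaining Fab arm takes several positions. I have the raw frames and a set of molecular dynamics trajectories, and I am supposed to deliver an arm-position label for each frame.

Light adsorption worries me, because the antibody can slide between scan lines. A static template would be rewarded for explaining the resulting zigzag border and could misplace the arm, however well I pin down tip and tilt.

So my effort belongs in simulating that border. I'll cluster the trajectories into states and render thousands of snapshots with varied poses and tips, both cleanly and with a new Gaussian pose offset per line, plus noise. Standard deviations of 0.9 nm laterally, 2.5° in tilt, and 5° in-plane suit a tethered particle. Mine may need more, so I'll raise them and their caps until our messiest frames are covered.

With a million or more min–max-scaled pairs, I'll train a vision transformer to label and denoise, minimizing cross-entropy plus 100 × mean squared error. I'll classify background-zeroed, centered crops before fitting any orientation, then align only the chosen state's central structure to the denoised image.

This has little experimental backing, so I'll reserve trajectories for testing and merge indistinguishable states. Distortion across the arm itself could still produce confident mistakes.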